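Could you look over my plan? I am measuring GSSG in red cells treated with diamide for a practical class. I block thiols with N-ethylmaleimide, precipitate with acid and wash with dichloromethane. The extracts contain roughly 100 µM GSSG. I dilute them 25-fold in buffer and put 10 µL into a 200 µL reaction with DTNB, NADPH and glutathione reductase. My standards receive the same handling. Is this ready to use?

The customary dichloromethane wash has a drawback when extract forms around a third of the reaction: it cuts the reductase rate by about half, probably through dissolved solvent. Three five-volume octanol washes are the answer in that case. Your extract, however, is diluted 500-fold overall and forms just 0.2% of the well, so carryover should be negligible, and you have signal to spare. Go ahead with dichloromethane. Subtract the blank slope, read the result against your matched standards and account for the dilution as you normally would.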